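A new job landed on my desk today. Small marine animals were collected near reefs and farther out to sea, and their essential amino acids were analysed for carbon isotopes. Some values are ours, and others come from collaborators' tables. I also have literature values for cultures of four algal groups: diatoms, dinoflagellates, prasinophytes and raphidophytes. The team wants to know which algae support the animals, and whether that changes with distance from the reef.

My instinct is to keep the columns common to every table. But the cultures were shown to separate on a particular panel, and a smaller one may not do it. Isoleucine is my chief concern. With only Leu, Lys, Phe, Thr and Val, I should expect diatoms and prasinophytes to overlap, whereas losing Lys should leave all four groups distinct. If reef animals resemble diatoms and offshore animals resemble prasinophytes, that one gap would erase my answer.

1. I will check every table for Ile, and get all six amino acids measured wherever I can.

2. I will centre cultures and animals over an identical panel: centred value = δ13C − that sample's panel mean. The results sum to zero, so dropping one column afterwards loses nothing, unlike never measuring it.

3. I will fit linear discriminant analysis to the cultures using all six, then using my shared panel, recentring each time. I will compare the leave-one-out confusion matrices pair by pair, since good overall accuracy can conceal one merged pair. The Ile dependence rests on a single library, so I need my own error rates.

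4. If that pair merges, I will obtain Ile or pool the two. Should the team need that contrast when Ile is unobtainable, I will skip assignment and compare individual centred amino acids between animal groups. Higher Phe and lower Thr and Lys near reefs are worth looking for, while Leu and Val are less dependable.

5. If they really want feeding habitat, I will train on animals from known habitats and add Phe and Lys δ15N. Nitrogen alone would be ambiguous, because both reef and deep water can give elevated values.

Finally, I will check each animal's distance from the source clusters. My library has no cyanobacteria, and the classifier labels everything regardless. I will describe assignments as resemblance, since they are not diet proportions.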